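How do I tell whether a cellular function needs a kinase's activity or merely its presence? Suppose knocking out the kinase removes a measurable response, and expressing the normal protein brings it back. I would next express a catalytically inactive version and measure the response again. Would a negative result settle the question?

The usual test uses one kinase-dead mutant, and its flaw is assuming that only catalysis has been lost. PKCα shows otherwise. Its D463N and D463H mutants are both inactive, but after stimulation D463H is dephosphorylated and degraded like wild type, whereas D463N lags. Much weaker ATP binding by D463N is the likely cause, although the side chains might affect shape or partner binding directly. Reports differ from lab to lab, so check in your own system, particularly with another kinase.

1. Make two different substitutions and confirm that each is inactive.
2. Put empty vector, wild type and each mutant into the knockout cells.
3. Match the proteins at near-endogenous levels.
4. Compare their regulation after activation, and give priority to the mutant closest to wild type.
5. Measure rescue.

If either mutant works, the response can occur without catalysis there, though an exaggerated response may mean a gain of function. If only wild type works, examine ATP binding and then try acute inhibition. Treat a lone mutant's failure as inconclusive.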